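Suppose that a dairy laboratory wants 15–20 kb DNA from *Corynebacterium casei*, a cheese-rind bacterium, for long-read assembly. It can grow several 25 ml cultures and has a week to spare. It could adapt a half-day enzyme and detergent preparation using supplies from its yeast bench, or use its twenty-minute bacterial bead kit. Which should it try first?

One option applies force to obtain something fragile, while the other seems aimed at the wrong organism. Force is indiscriminate, damaging long molecules along with their container. A reagent's label can also mislead, because a preparation named for one activity may contain others.

In the related *C. glutamicum*, physical lysis can leave 2–8 kb fragments, and detergents alone fail. Because *C. casei* has a similar type of envelope, we should suspect that the kit will sacrifice the length needed to bridge repeats.

The enzyme route deserves the first trial, provided the enzyme is Zymolyase. With mixed detergents, it can release roughly 20 kb DNA from *C. glutamicum*, which has no yeast glucan. Its protease content may be responsible. The evidence comes from a single isolate, so success in a relative needs testing.

Resuspend one culture's pellet in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80. Add 30 units of Zymolyase 100T, and prepare a second tube without it. Incubate both at 50°C for 30 minutes and 37°C for 3 hours, then purify gently. If the enzyme helps, its tube should be more viscous and yield more DNA. Adopt the method if a gel also shows fragments near 20 kb.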